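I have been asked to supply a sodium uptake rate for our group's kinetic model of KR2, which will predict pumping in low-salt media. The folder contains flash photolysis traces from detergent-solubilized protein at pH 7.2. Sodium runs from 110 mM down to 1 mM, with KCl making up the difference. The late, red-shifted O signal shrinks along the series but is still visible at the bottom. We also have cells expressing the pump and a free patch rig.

Before fitting anything, I need to know which ion produces the low end of this series. Potassium rises as sodium falls, and KR2 pumps potassium weakly at around 100 mM. At neutral pH, 1 mM sodium alone gives barely any O. If I credit that last signal to sodium, the model will overstate sodium uptake exactly where we want predictions. Agreement with published rate constants would not settle the assignment.

My plan has six steps, and the first two matter most.

1. I will rebuild the series with N-methyl-D-glucamine (NMG), a bulky cation that is not transported.
2. I will compare 110 mM sodium, 1 mM sodium plus NMG, and 1 mM sodium plus potassium at equal pH and ionic strength. The last buffer's excess over NMG goes to potassium, which I will check by titrating potassium at fixed sodium.
3. I will confirm transport by whole-cell voltage clamp, varying the pipette solution because the pump draws from inside. Trafficking signals at both termini should help if currents are tiny.
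4. I will fit light-off decays with two exponentials and calculate τ = (A₁τ₁ + A₂τ₂)/(A₁ + A₂) from their amplitudes and time constants. Below saturation, more substrate should raise stationary current and shorten τ.
5. I will vary intracellular pH from 6 to 9 at low sodium, alongside a known proton pump. I expect KR2's stationary current to stay flat, although that cannot exclude very high-affinity proton transport.
6. I will compare spectra with flash-induced currents at matching sodium and pH, weighting each component by its charge, Aτ.

The model must not equate O amplitude with flux. Alkaline pH can restore O while barely changing current kinetics, so missing O would not justify a proton-pumping branch either.

Results differ between labs, and a general salt effect remains possible. I will hand over a rate only after checking our preparation, and anyone reusing it should check theirs.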